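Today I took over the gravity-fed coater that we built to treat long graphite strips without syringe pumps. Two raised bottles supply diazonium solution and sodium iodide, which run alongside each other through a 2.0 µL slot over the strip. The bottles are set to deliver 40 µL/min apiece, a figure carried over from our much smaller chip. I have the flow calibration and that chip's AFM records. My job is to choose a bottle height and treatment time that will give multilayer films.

The liquid spends 1.5 seconds in this slot, since 2.0 µL is being swept by 80 µL/min in total. That is long for this chemistry. Making aryl radicals also makes iodine, a very fast radical trap, and gravity feeding does nothing to change that. A short treatment could leave only a monolayer, and lowering the bottles could make matters worse. Very fast flow gives thin films too, so I need the peak in between.

I'll aim first for 0.2 seconds, which requires 300 µL/min from each bottle. I'll also set heights for 100 and 900, changing the tubing if necessary, and treat one strip at each flow for five minutes. The 0.2-second figure comes from a different geometry and sparse data, so my peak may lie elsewhere.

I'll compare scratch depths by AFM at a matching spot, then check along each strip. Film that thickens and then thins downstream would fit iodine buildup. Once I have the best flow, I'll keep the liquid levels constant and get any further thickness from longer treatments.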